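It is easy to misread near-normal transport as proof that a cell has no use for SEC23A, a protein that helps export cargo. Its depletion has little effect at modest cargo levels, probably because its relative SEC23B covers the work. Heavily loaded cells, however, slow down clearly.

A purified DNA mismatch repair mutant can be misjudged too. It may match the normal protein at 100 mM potassium chloride and fall behind at 140 mM, possibly because salt loosens already fragile contacts. In both cases, an undemanding test makes unequal systems look equal.

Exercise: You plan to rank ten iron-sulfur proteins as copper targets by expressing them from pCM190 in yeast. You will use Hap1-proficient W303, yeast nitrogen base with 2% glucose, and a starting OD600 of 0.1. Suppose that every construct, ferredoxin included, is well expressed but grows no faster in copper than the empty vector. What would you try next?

Solution: All ten negatives would come from a host whose respiratory regulation is in good order. That corresponds to light cargo or gentle salt: there is probably enough headroom to hide a change in one component. Concluding that copper attacks none of the ten would be premature.

Repeat the screen in BY4741. Its defect in Hap1, a regulator of respiratory genes, allows ferredoxin rescue to appear, whereas W303 and HAP1-complemented cells conceal it. Whether other candidates behave this way is unknown. Find a copper nitrate dose, around 0.6–1.1 mM, that gives controls a seven-hour doubling time, and compare growth with and without copper in three independent experiments.

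Do not remove antioxidant defences to push harder. Loss of methionine sulfoxide reductases abolishes rescue, and loss of SOD2 reverses it. To check important negatives in W303 itself, look for increased sensitivity in partial loss-of-function mutants at a dose that barely inhibits the wild type.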